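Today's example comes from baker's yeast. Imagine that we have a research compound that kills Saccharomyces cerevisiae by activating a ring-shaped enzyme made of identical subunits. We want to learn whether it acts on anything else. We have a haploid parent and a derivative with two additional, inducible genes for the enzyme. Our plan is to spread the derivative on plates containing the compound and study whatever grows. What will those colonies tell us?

You may be tempted to say that a cell would need three mutations to escape through this enzyme, so any colony must point to something new. That argument works when resistance mutations are recessive and the remaining copies make enough protein during treatment to keep the cell susceptible. We have shown neither.

Consider ClpP, the multisubunit protease activated by acyldepsipeptides. In one engineered strain of Bacillus subtilis, two extra expressed copies leave resistance at roughly one per million cells, about the single-copy figure. Each resistant clone has only one copy mutated. The likely reason is that bad subunits capture good ones in inactive complexes. It is not established that this carries over to yeast or to our enzyme, but for an activator of a multisubunit protein, the single-copy frequency is the right planning assumption.

So what do we do? First, we find the minimal inhibitory concentration for the parent and for the induced derivative. We grow independent cultures and plate them side by side, each at the same multiple of its own inhibitory concentration. We divide resistant colonies by viable cells. If the two strains give similar numbers, our extra genes have failed to mask resistance, and we have learned that before scaling up.

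Second, we measure the enzyme in four conditions: untreated, inducer alone, compound alone, and both. Why all four? In the bacterial case, the added copies look well expressed until the drug induces the native gene, which then far outproduces them. Dosage during exposure is what counts.

Third, we sort the colonies by resistance and sequence every copy, with its promoter, in isolates from each class. Include the middling ones. With ClpP, native-copy mutants are highly resistant, and added-copy mutants form an intermediate class that is easily mistaken for a second target.

We will file every yeast colony under the known enzyme, and move it only when its sequences give us reason to.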